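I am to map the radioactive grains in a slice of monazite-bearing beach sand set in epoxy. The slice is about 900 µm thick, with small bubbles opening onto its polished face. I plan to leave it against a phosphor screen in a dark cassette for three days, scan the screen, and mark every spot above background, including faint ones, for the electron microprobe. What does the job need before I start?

The thickness and the bubbles make me pause, because that combination causes trouble on a BeaQuant. In that gas detector, surface air pockets in thick epoxy give weak false hotspots, whose counts on average climb for hours before leveling off. If this slice were going there, I would polish it to below about 100 µm and compare the time profiles of doubtful spots with those of confirmed grains.

But I am using a phosphor screen. It stores energy from radiation while it sits in the cassette, with no high voltage and no counting gas, so that artifact cannot arise. Grinding the slice down would cost me grains to prevent a problem I don't have. The screen also gives a single accumulated image, with no event times to plot.

The ordinary routine is enough. I will erase the screen, clean the sample face, record its orientation, and keep the two in close contact for the exposure. After scanning, I will measure background on a blank area, read the spots clearly above it as radioactivity, and send their coordinates to the microprobe.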